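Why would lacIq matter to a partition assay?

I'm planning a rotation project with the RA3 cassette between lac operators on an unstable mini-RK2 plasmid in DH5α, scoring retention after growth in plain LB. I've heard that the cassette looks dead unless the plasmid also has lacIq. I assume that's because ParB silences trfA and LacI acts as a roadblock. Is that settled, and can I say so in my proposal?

You can state the effect firmly, but your mechanism goes beyond what is known. With operators alone, the plasmid is about as unstable as the empty vector, and around one cell in ten will have it after 20 unselected generations. With lacIq on the backbone, around two in three will.

The likely explanation is close to yours: ParB spreads along the DNA and silences vector genes unless LacI on the operators stops it. However, the lacIq fragment could instead help by altering spacing or transcription in the backbone. Better retention alone won't distinguish those explanations or single out trfA.

The design is the same either way. Flank the entire cassette with symmetric operators, keeping the origin, replication genes, marker and reporter beyond them, and don't add IPTG. Sample at generations 0, 20 and 40 alongside the corresponding empty plasmid, checking that this control is lost quickly. Call the roadblock the likely explanation in your proposal, and build lacIq into both plasmids from the outset.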